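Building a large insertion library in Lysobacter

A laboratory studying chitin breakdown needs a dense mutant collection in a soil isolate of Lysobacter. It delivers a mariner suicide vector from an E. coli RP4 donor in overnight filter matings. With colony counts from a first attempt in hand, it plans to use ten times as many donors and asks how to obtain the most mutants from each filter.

Extra donors can reduce the harvest. Ordinary suicide vectors lack entry exclusion, so recipients undergo repeated mating and may die. Place the RP4 exclusion gene trbK within the transposon, under expression signals active in Lysobacter, so that cells receiving the DNA limit further mating. Because the benefit varies with host and conditions, test vectors with and without trbK at donor ratios of 1:1 and 10:1, in triplicate, keeping recipient input and duration constant. After counterselecting donors, measure survival against a donor-free filter. Choose by mutants recovered per filter, since the mutant fraction among survivors conceals killing.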